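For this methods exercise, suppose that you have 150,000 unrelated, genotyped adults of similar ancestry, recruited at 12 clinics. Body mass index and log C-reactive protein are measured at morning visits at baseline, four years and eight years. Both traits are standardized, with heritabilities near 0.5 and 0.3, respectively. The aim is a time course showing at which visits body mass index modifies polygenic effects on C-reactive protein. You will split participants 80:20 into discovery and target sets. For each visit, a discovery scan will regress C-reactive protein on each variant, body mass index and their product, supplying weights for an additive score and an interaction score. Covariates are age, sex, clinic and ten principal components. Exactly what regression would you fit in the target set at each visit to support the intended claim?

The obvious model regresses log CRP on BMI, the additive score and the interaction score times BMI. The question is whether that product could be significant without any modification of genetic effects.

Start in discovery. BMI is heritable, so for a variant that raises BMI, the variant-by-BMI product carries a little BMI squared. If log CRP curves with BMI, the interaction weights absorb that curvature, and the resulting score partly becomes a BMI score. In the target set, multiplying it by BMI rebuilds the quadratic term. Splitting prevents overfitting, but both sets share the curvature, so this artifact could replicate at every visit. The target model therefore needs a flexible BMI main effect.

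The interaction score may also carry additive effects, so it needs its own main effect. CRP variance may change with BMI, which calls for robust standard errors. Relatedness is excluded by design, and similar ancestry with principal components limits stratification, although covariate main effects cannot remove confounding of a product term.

One question remains: can the outcome itself be hiding inside that product? It can if CRP modifies genetic effects on BMI, which same-visit measurements do not exclude. BMI would then include g×CRP for some genetic value g, the interaction weights would track g, and the target product would include approximately g²×CRP. I would be predicting CRP partly from itself, however I calculated the standard errors.

To close that route, run an additive BMI scan in discovery and put its score, G, in the product, keeping measured BMI as a main effect. With your additive score A, interaction score I and covariates C, fit for each visit:

log CRP ~ spline(BMI) + A + I + G + I×G + C.

Confirm that G predicts BMI in the target set, and rerun the scans and model with the traits reversed. Test each product with robust errors at 0.05/6, roughly 0.008, for the six tests, and report every interval.

A signal only with BMI as modifier supports your claim, provided the reverse test has reasonable power, which CRP's lower heritability makes less certain. I would regard it as moderate evidence of direction, short of causal proof.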